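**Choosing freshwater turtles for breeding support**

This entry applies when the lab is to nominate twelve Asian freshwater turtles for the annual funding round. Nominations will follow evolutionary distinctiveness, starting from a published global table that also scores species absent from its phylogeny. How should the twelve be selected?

1. Tag every imputed score and record its method. Many imputed turtle scores exceed recalculated values while tree-derived ones hold up, so direct sorting can misallocate places.
2. Obtain complete dated trees from the best-sampled phylogeny, so all species are scored alike.
3. Sum branch length divided by descendant species count from root to tip. Take medians, because trees vary.
4. Compare old and new values for tagged and untagged species, since results differ between labs.
5. Nominate the twelve highest medians. Without recalculation, require independent evidence before accepting or rejecting tagged species.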